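An arch of tissue across the upper fruit fly brain is thicker in males. I read that measurements of standard anatomical compartments overlook it, because it doesn't follow their boundaries. The enlargement gets blended with tissue that hardly differs. A conventional category can evidently bury a large difference.

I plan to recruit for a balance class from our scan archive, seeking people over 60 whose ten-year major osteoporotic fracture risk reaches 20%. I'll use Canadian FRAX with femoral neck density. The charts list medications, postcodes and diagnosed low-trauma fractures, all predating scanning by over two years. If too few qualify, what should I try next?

I too am relying on a broad category, which will flatten any extreme within it. FRAX's prior-fracture box is my compartment, and vertebral and multiple fractures are my arch. Their risk is understated, so I could be discarding eligible people.

Before widening recruitment, I'll reread the histories, ignoring skull, neck, hand, ankle and foot fractures. The corrections come from registry evidence, and no analogy could supply them. Major fracture probability gets multiplied by 1.3, once only, for a clinical vertebral fracture or two or more fractures, so 16% becomes 20.8% and qualifies. Hip probability gets multiplied by 1.7 for two or more. A solitary hip fracture changes neither. Then I'll reapply the cutoff.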